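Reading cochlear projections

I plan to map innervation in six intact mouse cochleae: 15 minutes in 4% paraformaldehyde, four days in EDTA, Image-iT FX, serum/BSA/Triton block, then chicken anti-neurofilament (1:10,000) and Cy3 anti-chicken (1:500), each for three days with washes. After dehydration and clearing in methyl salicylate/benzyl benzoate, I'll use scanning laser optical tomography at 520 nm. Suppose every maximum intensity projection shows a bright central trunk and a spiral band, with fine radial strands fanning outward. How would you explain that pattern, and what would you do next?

Let's sketch where neurofilament should be. The cochlear nerve runs up the modiolus, the spiral ganglion winds around it in Rosenthal's canal, and peripheral processes fan through the osseous spiral lamina toward the organ of Corti. That gives us a trunk, a spiral and radial strands.

Could we get that picture without specific labelling? Fixed tissue autofluoresces under green excitation, and the cochlea is itself a spiral, so bone or stria vascularis could supply a band, and residual blood could outline some vessels. But to explain everything, background would have to outshine the surrounding tissue in a solid central trunk and an orderly radial fan as well. Fifteen minutes of paraformaldehyde should add little fluorescence, and vessels would branch and loop into the lateral wall. After blocking and washing, stray secondary antibody would more likely give haze, speckles or coated surfaces. Neither is a good explanation for the whole pattern.

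We might also wonder about antibody penetration in an intact cochlea. Poor access would leave a bright exterior and a dark core, so our bright trunk argues against a major failure. Finally, a maximum projection collapses depth and can make separate structures appear joined. That limits tracing individual strands, but hardly changes the overall anatomy.

So we read this as labelled cochlear innervation: the trunk is the auditory nerve, the band is most likely the spiral ganglion with its associated fibres, and the strands are radial fibre bundles heading toward the hair cells. Next we reconstruct the volumes, confirm in slices that the band sits in Rosenthal's canal, and map bundle spacing from base to apex. A cochlea processed without primary antibody and imaged at the same settings gives us a background threshold for segmentation. If we need single axons or terminals, we follow up with confocal imaging and a hair cell marker.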